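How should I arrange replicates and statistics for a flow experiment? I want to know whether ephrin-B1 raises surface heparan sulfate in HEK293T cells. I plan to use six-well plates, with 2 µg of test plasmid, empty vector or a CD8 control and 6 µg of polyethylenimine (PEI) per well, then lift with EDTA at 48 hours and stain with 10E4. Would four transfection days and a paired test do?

Before counting days, look at what the paired test assumes: that a treatment common to all wells drops out of their comparison. That fails when the treatment moves the readout and the thing being tested changes how far it moves. Replication then only makes the misleading answer more precise.

PEI binds heparan sulfate proteoglycans and promotes their uptake, so your controls will be depleted. Ephrin-B1 probably counteracts this loss, though the evidence is limited and largely qualitative. It could beat both controls on all four days without raising resting heparan sulfate at all.

Make each replicate seven conditions: the three plasmids with Lipofectamine, the same three with PEI, and untreated cells, all harvested together. Treat the lipid set as primary, once you have checked that its empty-vector well stains like untreated cells. Confirm similar surface ephrin-B1 with both reagents, using a probe that doesn't bind heparan sulfate.

For each reagent, calculate R = test / empty vector from background-subtracted medians. Report log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections, and use a pilot's scatter to choose the number of days. A rise with both reagents that exceeds untreated cells supports a true increase. A rise only with PEI, toward the untreated level, suggests protection and should be reported as PEI-dependent.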